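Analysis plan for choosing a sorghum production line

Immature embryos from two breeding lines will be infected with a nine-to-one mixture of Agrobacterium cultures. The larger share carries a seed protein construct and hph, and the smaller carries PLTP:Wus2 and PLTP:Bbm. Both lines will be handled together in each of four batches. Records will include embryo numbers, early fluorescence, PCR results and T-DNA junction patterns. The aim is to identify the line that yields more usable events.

A morphogene-free event from mixed cultures depends on WUS protein made in a neighbouring cell. If Wus2 has a weak promoter such as Axig1, both lines can fail despite good delivery, and the counts then say little about their suitability. In this study Wus2 is already driven by the strong PLTP promoter, so the vector needs no change and the ordinary comparison applies.

We will exclude regenerants that lack the seed protein construct or carry morphogenes. Plants from one embryo that share a junction pattern will count as one event, after background bands seen in wild type are disregarded. For each line and batch, efficiency will be the number of independent, morphogene-free events divided by the number of embryos infected.

We will calculate the difference between lines within each batch and report the mean difference with its confidence interval. Early fluorescence will be reported separately as a measure of delivery. A consistent advantage will be read as better performance of that line under this protocol, and its observed rate will be used to size production.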